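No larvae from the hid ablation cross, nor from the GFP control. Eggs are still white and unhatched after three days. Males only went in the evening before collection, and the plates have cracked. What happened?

Most likely the eggs are unfertilised, because virgins lay anyway and the males had only one night. The failed GFP control argues against hid being responsible.

1. Give the flies two or three days together with fresh yeast paste, using about one male per two or three females, and discard the first plate.

2. Drying may also have killed embryos. Use fresh, thicker plates and incubate them in a box with damp tissue at 25°C, where hatching takes about a day.

To distinguish these, dechorionate some fresh overnight eggs in 50% bleach for two minutes. Unfertilised eggs stay uniformly white, whereas older embryos show segments and gut. If nothing develops after longer mating, check the males' sex and test each parent against wild type.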